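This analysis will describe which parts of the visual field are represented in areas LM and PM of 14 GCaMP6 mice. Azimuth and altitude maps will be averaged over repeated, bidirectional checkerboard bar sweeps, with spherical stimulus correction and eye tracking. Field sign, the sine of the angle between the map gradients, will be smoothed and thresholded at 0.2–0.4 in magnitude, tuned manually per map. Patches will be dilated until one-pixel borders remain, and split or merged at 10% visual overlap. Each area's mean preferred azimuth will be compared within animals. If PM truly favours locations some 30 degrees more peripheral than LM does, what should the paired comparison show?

The paired comparison should show PM's mean preferred azimuth lying roughly 30 degrees more peripheral than LM's, with the same direction of difference in most or all of the 14 mice.

Manual thresholding could undermine this if it decided which cortex belonged to each area. However, field sign is close to +1 or −1 within well-mapped areas and passes quickly through zero at reversals. Moving the cutoff between 0.2 and 0.4 therefore mostly adds or removes a thin rim, and dilation brings the borders back to nearly the same place. Small, weak patches may come and go, but LM and PM are substantial areas on opposite sides of V1, and the overlap rule further constrains their division. Changing some edge pixels might shift an area's mean by a few degrees at a rough estimate, far short of producing or hiding 30.

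We will therefore report the mean within-animal difference with its confidence interval, and read an offset of about 30 degrees as a real peripheral bias of PM relative to LM.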